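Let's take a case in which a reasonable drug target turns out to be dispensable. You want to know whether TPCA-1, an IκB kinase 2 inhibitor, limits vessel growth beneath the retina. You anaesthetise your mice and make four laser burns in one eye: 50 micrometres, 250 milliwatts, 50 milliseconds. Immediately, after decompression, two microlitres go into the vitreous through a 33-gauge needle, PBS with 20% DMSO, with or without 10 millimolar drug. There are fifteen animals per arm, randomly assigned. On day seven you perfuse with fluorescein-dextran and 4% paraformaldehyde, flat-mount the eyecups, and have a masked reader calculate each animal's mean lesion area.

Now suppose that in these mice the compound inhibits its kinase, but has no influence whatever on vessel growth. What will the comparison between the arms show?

I first wonder what the vehicle does besides carrying drug. Two microlitres of 20% DMSO entering roughly five of vitreous gives about 6% initially, which could irritate the retina. But both arms receive it, along with the same puncture, anaesthetic and fixative, so these should shift both means together.

What differs is the compound itself. TPCA-1 is poorly water-soluble, and at 10 millimolar some may precipitate. Could deposits hide or mimic vessels? The whole dose is under six micrograms and goes into the vitreous, which is removed with the retina when the eyecup is prepared. The burns are already made, so deposits cannot intercept the laser either.

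Then I consider the tracer. Inhibiting IKK2 might reduce leakage without affecting growth, shrinking a fluorescent halo. That would matter with free fluorescein, but the large dextran normally used for flat mounts stays mostly inside vessels during a brief terminal perfusion. I would expect too little to escape to move the lesion's outline appreciably.

So I expect similar mean lesion areas in the two arms, differing only by sampling variation. Both will grow new vessels, and the comparison should correctly show no treatment effect.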